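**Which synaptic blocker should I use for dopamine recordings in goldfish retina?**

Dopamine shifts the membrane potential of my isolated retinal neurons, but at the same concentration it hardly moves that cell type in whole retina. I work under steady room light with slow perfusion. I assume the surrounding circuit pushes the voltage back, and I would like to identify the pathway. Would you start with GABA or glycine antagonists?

**Best answer:** I would start with the retina's own dopamine. Light promotes its release, and it spreads well beyond synapses. Your cells could already be responding maximally, whereas isolated cells start with none. That would produce your observation without any opposing pathway.

Pretreat some retinas with a synthesis inhibitor such as alpha-methyl-p-tyrosine, and give others vehicle for the same period. Stored dopamine takes time to run down, so extend treatment until any recovery levels off. Leave dopamine receptors unblocked, since you need them for the test.

Now apply your original concentration. At fixed times, subtract the predrug voltage, excluding any spikes, and compare the groups directly. A response that returns toward the isolated-cell size points to saturation by endogenous dopamine. Depletion should also move the baseline opposite to dopamine's usual effect.

If nothing returns, verify depletion and drug access, consider dissociation effects, and then try your antagonists. This reasoning draws on limited nitric oxide work in snails, and your lighting may not release enough dopamine to saturate anything, so let the comparison decide.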